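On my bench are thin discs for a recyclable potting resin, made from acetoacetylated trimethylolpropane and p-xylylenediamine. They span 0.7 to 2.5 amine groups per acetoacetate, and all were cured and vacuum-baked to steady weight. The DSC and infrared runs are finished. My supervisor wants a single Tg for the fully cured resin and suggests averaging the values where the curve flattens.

First I check whether this diamine can reach back to its own enamine, and it cannot. Its amine arms sit on opposite sides of a rigid benzene ring. Six spacer atoms plus three would mean a nine-membered ring spanning those para positions, which is far too strained. Excess feed becomes a concern with something like 1,3-diaminopropane, which probably forms a six-membered aminal that outlasts baking, wastes crosslinking sites and pulls Tg down. That route is closed here, so I'll follow my supervisor's suggestion.

I'll verify cure from the enamine bands near 1649 and 1597 cm⁻¹ and the loss of the ketoester pair at 1739 and 1714. Then I'll take each Tg midpoint under matching scan conditions, note the width, and graph the values against feed. As baking removes surplus diamine, transamination should turn dangling ends into bridges, so I expect a flat region from about stoichiometry onward. I'll average the points in that region and report the mean with its scatter, the feed range and the baking conditions.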